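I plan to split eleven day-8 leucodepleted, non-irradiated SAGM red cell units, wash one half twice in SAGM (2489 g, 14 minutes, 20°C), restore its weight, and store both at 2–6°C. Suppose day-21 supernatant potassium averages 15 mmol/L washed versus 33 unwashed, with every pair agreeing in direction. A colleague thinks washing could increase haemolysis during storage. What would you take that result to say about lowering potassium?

On its face, washing leaves supernatant potassium a little under half the unwashed level thirteen days later. Each unit is its own control, the weight is restored, and all eleven pairs agree, so donor variation or chance won't explain an 18 mmol/L gap.

Now, could my worry about haemolysis undo that? Two spins and resuspensions might weaken some cells. But ruptured cells release potassium, so that would raise the washed reading and make the benefit look smaller. How much could it add? Taking a haematocrit near 60% and roughly 90 mmol/L inside the cells, an extra 1% haemolysis would contribute only about 1–1.5 mmol/L, and that much lysis would already exceed the usual storage limit. What about cells lost during washing, leaving fewer to leak? Losing a few percent couldn't come close to halving the concentration. The size of the gap also makes sense, since it is roughly what would have built up by day 8 and been washed away.

So my concern doesn't change this answer. Haemolysis is a separate measure of unit quality, and any potassium it released is already included in your 15 mmol/L. I'd take the result to mean that washing on day 8 lowers day-21 supernatant potassium by about 55% in these non-irradiated units, even though potassium continues to accumulate after the wash.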